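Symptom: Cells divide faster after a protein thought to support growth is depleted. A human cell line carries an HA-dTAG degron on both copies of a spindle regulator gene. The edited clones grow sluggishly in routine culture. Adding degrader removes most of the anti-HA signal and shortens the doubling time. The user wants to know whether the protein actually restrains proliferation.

Possible cause: The knock-in may have raised the protein to a harmful level, which the degrader then corrects. Comparing degrader with vehicle inside one clone cannot distinguish this from true depletion, and unedited cells are invisible to anti-HA.

Test: Treat the parental line and independent clones with vehicle or degrader on three separate occasions. Measure doubling times, and probe lysates with an antibody to an unaltered part of the protein. Correct for loading. Divide the vehicle-treated clone by the vehicle-treated parent to get the baseline, B. Divide the degrader-treated clone by the vehicle-treated clone to get r. Their product is the level remaining relative to wild type. Confirm that degrader does not affect the parent and that both antibodies give similar values of r.

Interpretation: A high B, a product near one and growth returning towards the parental rate suggest relief of overexpression. Stronger depletion is then needed to study loss of function. If B is close to one, the original comparison holds. Tagging effects vary between genes, so test each new target.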